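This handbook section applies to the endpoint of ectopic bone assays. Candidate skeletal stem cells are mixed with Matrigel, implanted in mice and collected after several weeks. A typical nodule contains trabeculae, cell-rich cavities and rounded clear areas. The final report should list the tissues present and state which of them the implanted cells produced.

The carrier matters here, because Matrigel can persist for eight weeks in pockets that resemble adipocytes on H&E. Steps 1 to 3 therefore take priority.

1. Freeze a portion at collection, since paraffin processing dissolves lipid.
2. Perform Oil Red O on cryosections and perilipin immunostaining on either preparation. Process known fat identically so that failed staining cannot pass for a negative result.
3. Require a perilipin rim and supporting lipid signal to score fat, since shape proves nothing. Record spaces negative for both as non-adipocytic, probably matrix. These stains do not identify gel directly, and the absence of fat does not prove that the cells cannot make it.
4. Check cavities against native marrow for sinusoids, megakaryocytes and mixed precursors, because inflammation is also densely cellular.
5. Analyze fresh grafts by flow cytometry for lineage-negative, Sca-1-positive, c-Kit-positive cells, ideally at several ages. Progenitors should persist as inflammation fades. Use "marrow-like," because a functional niche requires proof by long-term reconstitution.
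6. Co-stain donor and tissue markers before crediting the implanted cells, because the host also contributes tissue.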